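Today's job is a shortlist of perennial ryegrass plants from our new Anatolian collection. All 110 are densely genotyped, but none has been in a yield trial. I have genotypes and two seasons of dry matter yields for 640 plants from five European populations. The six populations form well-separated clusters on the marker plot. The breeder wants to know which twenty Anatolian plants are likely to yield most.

I should use genomic BLUP with the intercept as its only fixed effect. After adjusting yields for block and season, keeping genetic differences among populations intact, I will fit y = μ + u + e, with Var(u) = Gσ². The marker relationship matrix G will cover all 750 plants, and predicted u gives my shortlist.

My mapping habit is to correct for structure, but here that could scramble the order even among the Anatolian plants. A population factor usually costs some accuracy, probably because contrasts between populations help estimate effects of alleles that also segregate in the target. Fixed principal components are often harmless, yet their unshrunk slopes may extrapolate badly, occasionally costing several tenths of correlation.

Random cross-validation would hide this, since every population stays in training. Reports from different labs disagree, so I will check by dropping each European population in turn and correlating predictions with yields inside it. I will compare the three specifications on mean accuracy and worst loss, and change models only for a consistent gain.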